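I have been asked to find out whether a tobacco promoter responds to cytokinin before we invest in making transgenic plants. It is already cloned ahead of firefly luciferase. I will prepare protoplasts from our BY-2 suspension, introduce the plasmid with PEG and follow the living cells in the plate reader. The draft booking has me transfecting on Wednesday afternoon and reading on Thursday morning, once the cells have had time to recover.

That gap bothers me. The plasmid will be expressed all night without hormone, and the accumulated enzyme could swamp whatever cytokinin adds. Calling the background B and the added signal S, I would measure 1 + S/B, which slides toward one as B climbs. Scaling wells to their starting values leaves that problem intact. I could reject a good promoter while the cells' own genes were responding normally.

I will move everything to Wednesday. I will transfect early, count the end of the washes as hour zero and keep the cells around 25°C. At hour six, I will divide each transfection among at least four mock and four hormone wells, bring D-luciferin to 200 µM and read every 5 minutes. At hour seven, I will add trans-zeatin to 1 µM or matching solvent and restart straight away. The run can last up to 10 hours, though a fast promoter should peak within an hour or two.

After checking that the paired baselines agree, I will take the area under each post-treatment curve. Treated area divided by mock area gives fold induction, and treated minus mock gives hormone-specific activity. I will report both.

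My positive control will include a co-expressed type-B response regulator, which may lift the background too. Empty vector will equalize total DNA, since more plasmid reduces reporter output.

The six-hour figure comes from one Arabidopsis culture, and masking is an inferred explanation, so tobacco needs its own check. I will include rests of 4 and 8 hours and an overnight portion, then choose the clearest separation from mock relative to well-to-well variation, however dim it is. If the wells glow strongly but barely respond, I will shorten the rest first. Running qPCR on a native cytokinin target will tell me whether the reporter is masked or the cells are unresponsive.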